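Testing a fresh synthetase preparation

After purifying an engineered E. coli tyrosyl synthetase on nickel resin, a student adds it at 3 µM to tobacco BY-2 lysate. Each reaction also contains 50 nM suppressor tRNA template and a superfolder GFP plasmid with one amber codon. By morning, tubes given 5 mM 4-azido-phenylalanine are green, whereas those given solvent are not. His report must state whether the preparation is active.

Repeat the experiment with additional tubes that lack only the synthetase. BY-2 lysate can suppress amber codons given just this tRNA and analogue, probably because tobacco enzymes join the two, so green tubes could appear even with dead enzyme. The evidence for this route is slim, which is another reason to measure it directly. After blank subtraction, calculate (C − H)/R, where C is the complete reaction, H lacks synthetase and R uses an amber-free reporter. Report activity only if this gain is reproducibly positive. Otherwise, the preparation may be inactive or its activity masked.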